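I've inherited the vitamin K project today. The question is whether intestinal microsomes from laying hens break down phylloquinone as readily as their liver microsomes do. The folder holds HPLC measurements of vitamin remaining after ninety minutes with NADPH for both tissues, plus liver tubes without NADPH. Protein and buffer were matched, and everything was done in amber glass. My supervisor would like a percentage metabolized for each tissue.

A very hydrophobic compound can go missing without any metabolism, and how much goes missing can depend on the microsome preparation. The gap can reach tens of percentage points even with glass and equal protein. If my intestinal material simply gives back less vitamin, subtracting the liver control would turn that shortfall into enzyme activity. It could be the whole answer.

So I can calculate liver depletion, but for intestine I'll write down percent recovered and "fraction metabolized undetermined." I won't pencil in an estimate. The evidence for this behavior is slim, and I don't know that it extends to phylloquinone, so I need measurements rather than an assumed correction.

I'll set up both tissues again in replicate, each with and without NADPH, plus a blank containing no microsomes. Nothing here is recombinant, so I don't need a host control. I'll assay vitamin at zero and every later time, comparing it with what I added and recording both concentrations. Plastic contact stays minimal and extraction stays identical. I can't assume an acetonitrile quench retrieves everything.

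For each tissue separately, I'll take 100 × (vitamin without NADPH − vitamin with NADPH) / starting vitamin. If that clearly exceeds a reproducible control loss, I can use it. If it sits within the scatter, I'll call it unresolved.

Should background or noise be comparable to depletion, products become my main readout. That means obtaining authentic standards and checking our stock for those same compounds. Conversion is then 100 × summed background-corrected product moles / starting vitamin moles, which is only a floor because products may stick or escape detection.

Ninety minutes may also be too late, since one tissue could plateau first. I'll add early samples and compare rates where product climbs linearly. Last, I'll set products against depletion and label any large gap unexplained loss.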